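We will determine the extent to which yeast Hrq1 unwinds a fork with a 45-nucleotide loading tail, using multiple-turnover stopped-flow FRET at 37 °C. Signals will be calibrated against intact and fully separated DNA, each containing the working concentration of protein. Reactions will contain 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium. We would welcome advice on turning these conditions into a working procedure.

Reviewers usually ask whether bound protein alters the dyes, but your protein-matched standards address that. My concern is that the paragraph defines the reaction only from time zero onward. An enzyme's behaviour may also reflect the preceding minutes, so two people could follow this text faithfully and obtain different answers.

Here, whoever equilibrated Hrq1 with DNA would probably get the smaller answer, and might call the enzyme poorly processive or blame strands snapping back together. For reasons still unresolved, holding Hrq1 with ATP and starting with DNA can take a fork from around 30% unwound to around 70%, even with pure monomer. Your fork's figures may differ.

Please make mixing order an explicit variable. Specify five minutes at 37 °C with either fork or ATP and magnesium, followed by the missing substrate, at identical final concentrations. Commit to comparing amplitudes and rates from both orders before assigning any cause to incomplete unwinding.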